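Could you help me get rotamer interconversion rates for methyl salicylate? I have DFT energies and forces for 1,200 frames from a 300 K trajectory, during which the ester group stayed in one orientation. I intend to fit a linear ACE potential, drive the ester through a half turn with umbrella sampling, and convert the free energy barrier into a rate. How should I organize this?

Your rate depends exponentially on an unsampled barrier, so settle the energy reference before placing windows. Compute ground-spin-state isolated-atom energies with your DFT settings, fix the one-body terms to them, and fit the remaining energy together with forces, without centering or an intercept.

ACE interactions vanish as atoms separate, so subtracting the mean makes free atoms as stable as your molecule. Test errors improve slightly, but the barrier can become an unphysical drop. Direct evidence is limited, so check the rotation against DFT before calculating rates.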